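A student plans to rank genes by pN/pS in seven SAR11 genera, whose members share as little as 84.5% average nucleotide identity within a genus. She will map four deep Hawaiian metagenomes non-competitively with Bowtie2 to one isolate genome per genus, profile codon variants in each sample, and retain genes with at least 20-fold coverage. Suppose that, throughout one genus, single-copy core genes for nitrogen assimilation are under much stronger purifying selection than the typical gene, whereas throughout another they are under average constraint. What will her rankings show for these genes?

What her ratio responds to is codon variation among whichever reads align to a gene, so I need to know whose reads those are. Default end-to-end Bowtie2 accepts good-quality reads down to roughly 90% identity. With identity within a genus as low as 84.5%, each reference will mainly sample its nearer relatives and lose some distant members.

Could one reference then misrepresent its genus? It could shift the absolute ratios and reorder similar genes. But the supposed difference in constraint holds throughout each genus, so whichever subset she recruits should carry it. These are also single-copy core genes, ranked against others from the same reference. I don't see reference choice erasing a large difference.

My more serious question is whether non-competitive mapping lets the same reads count for both genera. Reads from the constrained genus could add mostly synonymous differences to the other reference, making its nitrogen genes look constrained too. However, different genera should generally be more divergent than the members of one, and even strong protein conservation leaves synonymous sites free to diverge. I would expect leakage mainly in short conserved stretches. To erase the contrast, it would have to supply much of the variation across these genes, which is chiefly a concern if one genus is rare beside an abundant relative. The 20-fold threshold would not exclude that, but patchy or excessive coverage relative to other core genes would flag it, and competitive remapping would test it. If there were no real difference in constraint, I would expect broadly similar ranks in both genera.

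I therefore expect the nitrogen assimilation genes to sit near the low pN/pS end in the first genus and around the middle in the second, wherever coverage is sufficient. Cross-recruitment may narrow the gap, and individual ranks will vary among samples, but the contrast should remain visible.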